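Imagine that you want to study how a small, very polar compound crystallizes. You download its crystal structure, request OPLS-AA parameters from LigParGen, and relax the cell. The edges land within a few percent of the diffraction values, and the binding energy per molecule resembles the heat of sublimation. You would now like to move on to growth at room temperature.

Have you shown that it stays a crystal? Relaxation never shakes the lattice, and disordered solids can bind just as tightly. Remember, too, that the server replaces the tabulated charges, giving you a different model under a familiar name. Urea ends up dense and amorphous, apparently from excessive electrostatic attraction. Other compounds may be fine, so find out. Give a supercell ten nanoseconds or longer at room temperature and constant pressure, with each edge free. Repeat with tabulated OPLS-AA, and trust the energy only where the lattice survives.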